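Yeast spot tests are meant to show whether an enzyme inhibits growth through catalysis. I read today that a potent enzyme can inhibit with its gene switched off, and its disabled mutant can inhibit when switched on. Probably the switch leaks and the mutant retains slight activity, making catalysis look irrelevant.

I also read about an adrenaline receptor mutant described as unable to signal. When overproduced, it drives a substantial calcium response, probably because the cell amplifies what little reaches the surface. Both times, a supposed nothing is probably a small something with a large output.

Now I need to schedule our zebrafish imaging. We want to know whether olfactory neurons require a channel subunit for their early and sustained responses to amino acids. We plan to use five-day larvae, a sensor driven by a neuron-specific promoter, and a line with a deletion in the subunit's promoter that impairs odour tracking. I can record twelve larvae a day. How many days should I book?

Before counting, I notice that my negative condition is also a gene turned down by an unknown amount. Any remainder would bias every recording alike, so replication couldn't expose it. The promoter deletion is my leaky switch, and the neuron my amplifier. I might become very confident that a response doesn't need a subunit that it does need.

That's only a suspicion in fish. In worm AFD neurons, though, the late CO2 rise is enhanced by the promoter allele tax-2(p694) and lost in the null ot25, for unresolved reasons, while neither removes the entire response.

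So I'll obtain a coding null first, and provisionally book five days for twenty larvae of each of three genotypes, interleaved, scoring early and sustained phases separately. The worm null also dims gcy-8-driven sensors, so I'll pilot brightness in mine, and reserve two more days for wild types at longer exposures.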